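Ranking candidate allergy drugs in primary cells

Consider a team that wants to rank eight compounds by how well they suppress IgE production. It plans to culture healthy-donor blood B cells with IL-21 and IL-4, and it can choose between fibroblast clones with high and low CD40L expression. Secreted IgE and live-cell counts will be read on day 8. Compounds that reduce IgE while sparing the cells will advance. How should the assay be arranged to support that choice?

A hasty ranking, made with the strongest feeders and generous IL-4, would judge the compounds against control cultures that are already losing cells. In human blood B cells on CD40L fibroblasts with IL-21, IL-4 itself lowers viability and yield, and as little as 1 ng/mL reduces viability. Poor controls make it harder to tell selective IgE suppression from toxicity.

An IgE assay cannot do without IL-4, so the main decision is the feeder. With IL-4 present, a low-CD40L clone supports better survival and expansion through the first week than a high-CD40L clone, although other differences between the clones could contribute. The low clone also yields IgE by day 8. The assay runs as follows.

1. One day ahead, plate about 4,000 low-CD40L feeders per well in 96-well plates. The medium is RPMI-1640 with glutamine, 10% FBS, 55 μM 2-mercaptoethanol, 10 mM HEPES, 1 mM sodium pyruvate and 1% penicillin/streptomycin.
2. On day 0, add 1,000 CD19+ cells and 10 ng/mL IL-21. Add IL-4 at one fixed concentration, starting within 0.1–1 ng/mL.
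3. Add compound dilutions or matched vehicle to replicate wells. Vehicle wells must receive the same IL-4, or its cost in cells will be blamed on the compounds.
4. On days 3 and 5, exchange half the medium, restoring IL-21 and compound or vehicle. Give no further IL-4.
5. On day 8, assay the supernatants for IgE and count live and dead B cells.
6. For each donor, divide IgE and live count at every dose by the corresponding vehicle value, and compare viability with vehicle as well.

Advance the compounds that suppress IgE at the lowest concentrations while keeping live counts and viability close to those of the low-CD40L vehicle wells.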